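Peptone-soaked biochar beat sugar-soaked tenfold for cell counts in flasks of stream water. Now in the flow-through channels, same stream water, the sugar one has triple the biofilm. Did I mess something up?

Probably not. Flasks and channels reward different things, and both results can be right.

My best bet is a change in which nutrient is limiting. In a flask, the sugar-fed cells have only the nitrogen and phosphorus in that one volume of water, and they stop when it runs out. Peptone brings its own nitrogen and some phosphorus, so it wins easily. In the channels, the stream water keeps delivering both, which removes much of peptone's advantage and lets the sugar be used. A sugar that stays adsorbed, as sucrose does on activated carbon, can then pull well ahead, though biochar may hold it less well.

Three other things could contribute:

- You may be measuring slime. Surplus sugar encourages extracellular polysaccharide, which raises crystal violet staining, dry mass and thickness without a matching rise in cells.
- The two soaks may be released differently. Peptone could wash out early or bind too tightly to be available, while a flask keeps everything that leaches. Soaking also doesn't guarantee equal carbon loadings.
- You may have counted different populations. If the flask counts came from the liquid, they mainly reflect suspended cells, which a channel washes away.

The quickest check is to take biochar from both channel treatments, rinse it gently, and measure ATP or detached cell counts per gram dry weight, alongside carbohydrate by the phenol and sulfuric acid method. Include freshly soaked biochar as a blank, since leftover sugar reacts too. Similar cell numbers with more carbohydrate means slime, while higher cell numbers means the sugar really supports more growth.

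To test the nutrient explanation, repeat the flasks with sugar biochar, with and without ammonium and phosphate at roughly 100:10:1 C:N:P. If the gap with peptone closes or reverses, you have your answer. You can also estimate each nutrient's supply as concentration × flow × time ÷ dry biochar mass, using flask volume in place of flow × time for the flasks. Demand is at most about 1.2 mg nitrogen and 0.26 mg phosphorus per 10 mg sugar carbon.

For the next channel run, include unsoaked biochar, use at least three channels per treatment with positions randomised, and follow outlet DOC over the first few days to compare release. Sample over several weeks, since the lead will probably fade as the sugar runs out. If the biochar is destined for flowing water, base your choice on the channels.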